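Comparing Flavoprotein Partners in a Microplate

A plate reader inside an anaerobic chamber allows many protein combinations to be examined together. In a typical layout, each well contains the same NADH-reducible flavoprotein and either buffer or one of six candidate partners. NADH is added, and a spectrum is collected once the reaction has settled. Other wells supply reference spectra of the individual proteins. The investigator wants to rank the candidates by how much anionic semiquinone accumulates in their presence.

Each well's reading near 377 nm is the sum of several changes. Semiquinone formation raises it, while NADH oxidation and hydroquinone formation lower it. Spectral fitting separates these contributions provided that each species matches its reference. A bound partner, however, can weaken the semiquinone's absorbance while raising its yield, so the best candidate may be ranked as inactive. Replicate wells share this bias.

The ranking should therefore rest on electron paramagnetic resonance (EPR), which counts unpaired electrons regardless of their optical spectrum.

First, measure each candidate's optical effect. Add dithionite anaerobically to the flavoprotein until absorbance at 377 nm peaks, then combine it with the candidate at assay concentrations without further reductant. Subtract the dilution-corrected sum of the individual spectra. Time any change by stopped flow, since a plate reader is too slow. A fast decrease points to binding if the candidate is not reduced and EPR shows that the radical survives. The concentration hidden is ΔA/(Δε × path length), where Δε is the semiquinone-minus-oxidized coefficient. For 6 mM⁻¹ cm⁻¹ and a 0.5 cm liquid depth, losing only 0.015 conceals 5 μM.

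Next, calibrate EPR double integrals against frozen semiquinone standards, for example 5–80 μM, at identical, nonsaturating settings. Incompletely converted standards require an independent spin standard. Quantify matched frozen endpoints with each candidate and with buffer, and check resting protein for background. Disregard lines much narrower than the anionic semiquinone's 13–15 G. Rank candidates by the radical gained over buffer.

Finally, follow the hydroquinone–NAD⁺ charge-transfer band near 650 nm in parallel reactions. Radical concentration should equal 2 × fractional decay × protein concentration, provided that all the protein forms this complex, each decay produces two semiquinones, and no other acceptor intervenes.

This ranking describes amounts and says nothing about speed. The optical effect is documented for only one protein pair, so its size and direction need testing for every candidate. Ordinary fitting remains valid wherever spectra prove additive in the relevant redox states.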